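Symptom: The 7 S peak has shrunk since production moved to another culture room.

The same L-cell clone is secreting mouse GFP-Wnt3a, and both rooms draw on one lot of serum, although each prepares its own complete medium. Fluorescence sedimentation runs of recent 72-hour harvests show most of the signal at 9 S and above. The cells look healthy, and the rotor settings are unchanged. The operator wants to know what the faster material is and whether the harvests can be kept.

Likely cause: Ask whether the new room heat-inactivates its serum. Exposure to 56 °C reduces serum's capacity to form the 7 S complex of Wnt3a with afamin, leaving chiefly high-molecular-weight assemblies. Matching lot numbers does not control for this, and thawing fresh cells will not correct it.

Diagnosis: Split an unheated bottle and heat one portion by the room's procedure. Grow cells with each portion, and include a third flask containing heated serum and purified afamin. Run the harvests without concentrating them or adding detergent, and compare fractional c(s) areas instead of heights. A 7 S region that falls with heating and recovers with afamin supports this cause.

Remedy: Use unheated or afamin-supplemented serum whenever the complex is required. About half the signal will still be in large assemblies, which is normal.

Existing harvests: Keep them pending a reporter assay normalized to background-subtracted GFP fluorescence, because the assemblies apparently retain activity. They are also dissociable. Co-culturing the producers with cells that secrete the Frizzled8 cysteine-rich domain should bring signal to about 6.0 S.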